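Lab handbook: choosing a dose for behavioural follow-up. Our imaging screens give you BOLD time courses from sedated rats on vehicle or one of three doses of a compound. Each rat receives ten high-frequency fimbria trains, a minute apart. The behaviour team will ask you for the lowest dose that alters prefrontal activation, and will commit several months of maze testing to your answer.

1. Label sessions, blind to dose, by whether the first hippocampal response recovers promptly or lingers. Expect about half to linger, probably from afterdischarges. Confirm electrically where possible.
2. Average prefrontal responses five to ten per rat, keeping those labels. These stable responses can still be weaker after a lingering start, so pooling could make an inactive dose look effective.
3. Choose the dose by comparing with vehicle within each class, which removes chance differences in the mixture.
4. Supply class counts and pooled results too, because a compound that changes afterdischarge probability can bias step 3.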